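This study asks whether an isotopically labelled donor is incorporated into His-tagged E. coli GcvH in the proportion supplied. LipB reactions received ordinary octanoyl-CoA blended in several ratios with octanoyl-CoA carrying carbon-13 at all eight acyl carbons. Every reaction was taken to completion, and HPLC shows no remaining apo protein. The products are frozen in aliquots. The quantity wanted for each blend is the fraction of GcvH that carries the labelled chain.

**Choice of readout.** We will use mass spectrometry, as is usual for isotope incorporation. A gel would deserve consideration if the comparison were between apo and octanoylated GcvH, because acylation makes this small acidic protein run visibly faster on 12% SDS-PAGE despite adding only 126 Da. Here both species carry the same chain on the same lysine. They differ by 8 Da and are alike in charge, conformation and detergent binding, so they will migrate together.

**Measurement.** We will digest each sample with a protease and analyse it by LC-MS. Product made with ordinary donor alone will identify the octanoylated peptide, and product made with labelled donor alone will identify its heavy partner. We will integrate both ion signals in the same charge state.

**Calculation.** The labelled fraction will be heavy / (heavy + light), with each signal summed over its isotope envelope and corrected for the donor's isotopic purity. We will plot this against the labelled fraction supplied and report the slope with its confidence interval. Proportional incorporation predicts a slope of one.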